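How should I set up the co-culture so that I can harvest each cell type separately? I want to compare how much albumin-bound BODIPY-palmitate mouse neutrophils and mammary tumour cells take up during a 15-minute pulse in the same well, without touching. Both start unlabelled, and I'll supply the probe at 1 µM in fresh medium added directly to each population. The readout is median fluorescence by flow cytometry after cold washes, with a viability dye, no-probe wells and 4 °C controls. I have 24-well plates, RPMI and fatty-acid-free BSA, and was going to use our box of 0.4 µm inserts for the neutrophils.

A neutrophil placed in a 0.4 µm insert will stay there, since the pores are far too small for it to migrate through. Tumour cells attached to the well floor are out of reach, and lifting the insert separates the populations in seconds.

What does each cell see when the pulse begins? If the probe had to cross the membrane, the far population would spend much of the 15 minutes underexposed. You are adding it directly to both, so that delay disappears. The plastic and membrane may adsorb some palmitate, but albumin holds most of it in solution and replenishes the free pool. Since that pool depends on the ratio of probe to albumin, one batch of labelling medium should serve both compartments.

Could the smaller upper volume run short? About 100 µL above and 600 µL below gives the neutrophils a smaller reservoir, but substantial depletion is unlikely with modest cell numbers and so brief a pulse. Neither population carries label beforehand, so there is no earlier load to pass between them.

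Then comes the harvest. Neutrophils can mostly be pipetted off, whereas tumour cells must be detached. Several minutes in warm trypsin would give only the tumour cells extra time to metabolise or release probe, so detachment belongs in the cold. Your 4 °C controls estimate surface binding, the no-probe wells account for differing autofluorescence, and the viability dye excludes damaged cells. The resulting medians describe uptake per cell, which will partly reflect the tumour cells' larger size.

Use the inserts you have. Seed the tumour cells below the day before, and at time zero replace their medium with 600 µL of warm probe in RPMI with BSA, adding the insert with neutrophils freshly suspended in 100 µL of the same mix. At 15 minutes, lift the insert, pipette the neutrophils into ice-cold buffer, and immediately cold-wash the well. Detach the tumour cells on ice with EDTA and gentle pipetting, then run the two tubes separately.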